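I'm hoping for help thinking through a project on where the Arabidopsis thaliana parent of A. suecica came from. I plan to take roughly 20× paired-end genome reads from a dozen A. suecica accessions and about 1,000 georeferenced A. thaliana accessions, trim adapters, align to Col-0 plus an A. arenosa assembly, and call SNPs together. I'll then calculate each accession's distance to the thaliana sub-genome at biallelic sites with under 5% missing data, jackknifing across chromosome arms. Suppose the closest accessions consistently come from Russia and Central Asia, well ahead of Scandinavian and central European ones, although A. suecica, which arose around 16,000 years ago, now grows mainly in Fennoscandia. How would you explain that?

A lead that survives jackknifing across chromosome arms is unlikely to come from one unusual region, and mismapped arenosa reads have little reason to favour Asian accessions. The geography makes sense once you consider the date. Around 16,000 years ago, Fennoscandia was largely under ice, so both species arrived later and need not have shared a source. Your distances identify the parent's closest living relatives, whose ancestors have also moved.

The thaliana parent therefore most likely belonged to a lineage now best represented in Russia and Central Asia. A. suecica probably formed south or east of the ice, at a location these data cannot pinpoint, and then spread north, while Scandinavian A. thaliana arrived separately.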